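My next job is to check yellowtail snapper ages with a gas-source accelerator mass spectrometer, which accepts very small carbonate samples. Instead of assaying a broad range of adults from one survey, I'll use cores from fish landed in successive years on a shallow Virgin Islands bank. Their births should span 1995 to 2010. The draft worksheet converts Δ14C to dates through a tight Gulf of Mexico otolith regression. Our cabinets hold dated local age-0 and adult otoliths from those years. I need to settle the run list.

The regression comes from Gulf fish, and mine come from the Virgin Islands. North Caribbean red hind mostly fall below Gulf otoliths, so I should expect something similar in these snapper and check it. On a falling curve, a lower core value reads as a later birth. Neither a different ion source nor repeated landing years removes that error, and I could end up rejecting good counts as too old.

The most valuable places on the run therefore belong to about ten samples of known date, spread over 1995 to 2010. I'll combine age-0 otoliths with adult edges, milled roughly 0.2 mm deep on the ridges flanking the sulcus. Each gets the date halfway through its deposition. I also need to confirm that young yellowtail occupy the water these samples represent.

For each one I'll calculate local Δ14C minus the Gulf prediction. The average, divided by the magnitude of the Gulf slope, is roughly the worksheet's age minus the real age. I'll put the confidence limits through the same division and graph the differences by year, since a small average could conceal a trend.

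Should I need a replacement curve, I'll extend that sampling and fit Δ14C against deposition date, with 95% prediction intervals. Borrowing a regional curve from another species would first require my known-age juveniles to fall inside its intervals.

Then I can test the counts. A core's date is landing year − zones + the fraction of the year at spawning + half the core's span in years. I'll total the squared departures from the reference for the counted ages and for ages moved by ±1, ±2 and ±3 years. A lowest total at zero backs the counts, although a close runner-up means they could still be a year out.

I'll run the dated material first. The Gulf regression stays if it is within about a year with no trend, and otherwise I'll try the local curve.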